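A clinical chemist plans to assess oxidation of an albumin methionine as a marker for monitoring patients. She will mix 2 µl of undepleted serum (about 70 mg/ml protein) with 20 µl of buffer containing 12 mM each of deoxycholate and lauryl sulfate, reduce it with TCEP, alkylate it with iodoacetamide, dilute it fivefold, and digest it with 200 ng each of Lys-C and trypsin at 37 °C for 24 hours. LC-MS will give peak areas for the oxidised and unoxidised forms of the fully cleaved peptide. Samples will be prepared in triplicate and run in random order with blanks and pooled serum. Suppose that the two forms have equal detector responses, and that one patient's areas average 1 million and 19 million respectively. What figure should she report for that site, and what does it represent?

It helps to follow one albumin molecule through the tube. It arrives with its methionine either oxidised or not, unfolds in detergent, and has its disulfides opened and capped, which leaves any sulfoxide essentially intact. After dilution it meets the proteases, with about 140 µg of protein competing for 200 ng of each.

At 700:1, with some lauryl sulfate remaining, our molecule might finish in a longer, uncounted fragment. That changes the ratio only if oxidation changes its chance of release. Once the chain is unfolded and alkylated, both forms offer the same lysines and arginines, so missed cleavage should shrink both peaks together. Turning 5% into 4% would require about 20% poorer recovery of the oxidised form specifically, which is unlikely after 24 hours unless the methionine adjoins a difficult cleavage site.

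During that warm day, the exposed methionine can also pick up oxygen it never carried in the patient. This could add roughly a fraction of a point to a point or two. That matters for claiming an exact circulating value, but under fixed handling it should be a largely shared background, and her pooled serum will reveal drift.

She should report 5.0%, calculated as 1 million divided by the 20 million total, which corresponds to an oxidised-to-unoxidised ratio of 0.053. It is the fraction of that albumin site in the sulfoxide form as measured by this procedure, including any oxidation during handling. She can use it to compare identically processed samples and follow patients over time.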